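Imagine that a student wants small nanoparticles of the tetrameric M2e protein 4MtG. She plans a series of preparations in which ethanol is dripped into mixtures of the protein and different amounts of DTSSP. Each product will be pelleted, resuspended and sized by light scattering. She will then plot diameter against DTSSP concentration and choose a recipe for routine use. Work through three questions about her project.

1. How do the points on her plot arise?

Ethanol makes the protein less soluble, and it gathers into particles. DTSSP links amino groups on the protein. Each point is the average diameter of what remains after formation, pelleting and resuspension, with the crosslinker present from the start.

2. Will the highest dose give the smallest particles?

No. It is tempting to think that more crosslinker stops growth sooner, but 4MtG particles become larger as more DTSSP is present during desolvation. They form smaller when it is absent. Adjusting the proportion of ethanol does comparatively little.

3. What recipe should she adopt?

She should desolvate without DTSSP and fix the particles afterward. A workable procedure is to pellet them, sonicate them into Dulbecco's phosphate-buffered saline, and stir with 5 mM DTSSP for one hour at 4 °C. She should quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes, then pellet and redisperse once more. She should record protein recovery along with size, and expect diameters of roughly 200 nm.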